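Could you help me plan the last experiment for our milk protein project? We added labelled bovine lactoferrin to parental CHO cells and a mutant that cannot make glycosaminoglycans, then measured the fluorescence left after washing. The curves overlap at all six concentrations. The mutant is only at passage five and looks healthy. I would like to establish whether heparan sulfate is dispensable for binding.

Spend that experiment on your control. Passage five guarantees nothing, because heparan sulfate-producing cells can dominate a mutant culture within weeks and make the curves converge.

On assay day, stain both lines for heparan sulfate with 10E4 and examine live-cell flow histograms against secondary-only controls. If the mutant contains stained cells, seed 0.5–1 cell per well, confirm single colonies and screen about twenty. Repeat your titration on a negative clone and a positive sibling. Overlapping curves support independence only with verified negative and positive cells, and binding above background.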